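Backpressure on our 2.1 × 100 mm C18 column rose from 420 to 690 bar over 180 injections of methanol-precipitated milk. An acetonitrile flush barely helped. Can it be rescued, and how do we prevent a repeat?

Often, yes. The likeliest cause is residual protein on the inlet frit, followed by milk fat, and acetonitrile clears neither well. First check pressure without the column, and replace any guard or inline filter.

If the column is responsible, reverse it if the manufacturer permits and flush to waste at 0.1 mL/min and 40 °C. Use about 5 mL each of 10% acetonitrile, 50% isopropanol with 0.1% formic acid, pure isopropanol and acetonitrile, watching the pressure. Replace it if pressure or a standard's peak shape stays poor.

For future batches, use four volumes of cold 1:1 acetonitrile/methanol, hold at -20 °C for an hour, and spin cold at 15,000 g for 15 minutes. Avoid any fat, and spin again after dilution or reconstitution. Fit a 0.2 µm inline filter and finish batches with an isopropanol wash.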